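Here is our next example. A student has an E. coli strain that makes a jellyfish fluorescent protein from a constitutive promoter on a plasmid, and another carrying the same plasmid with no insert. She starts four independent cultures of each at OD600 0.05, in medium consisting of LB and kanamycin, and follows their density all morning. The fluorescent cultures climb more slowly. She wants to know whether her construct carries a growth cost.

Now, when would we distrust an empty-vector comparison? One case is a tet-inducible plasmid with anhydrotetracycline added at the very beginning. That combination can hold back the control, though the compound leaves plasmid-free cells alone, and a protein's real effect can disappear against it. There you would wait until around OD600 0.5 to induce, and check that the control was unbothered.

But look at her promoter. It is constitutive, and her flasks contain no anhydrotetracycline. She has no induction to postpone, and ignoring everything below 0.5 would throw away her best data.

So she does the ordinary thing. She takes the natural log of her readings, finds the stretch where they rise in a straight line, and fits a slope for every culture. That gives her four growth rates per strain, which she compares with a t test. The fractional cost is one minus the construct's mean rate divided by the control's mean rate. If the gap stands clear of the variation among replicates, she can say that her construct slows growth.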